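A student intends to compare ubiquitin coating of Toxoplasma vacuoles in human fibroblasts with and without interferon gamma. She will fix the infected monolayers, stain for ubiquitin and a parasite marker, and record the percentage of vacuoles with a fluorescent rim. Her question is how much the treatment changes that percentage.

**Would an absence of rims establish an absence of ubiquitin?**

It would not by itself, because a rim must stand out from the cytosol to be counted. For Legionella vacuoles in U937 cells, one laboratory says bright cytosol conceals polyubiquitin staining, whereas others see it in intact cells. That disagreement gives her a reason to test visibility in fibroblasts, without showing that they have the problem.

**How should she test it?**

She should stain a parasite strain and treatment already known to produce coating in these cells, alongside an expected negative and a secondary-only sample. All need the same nonsaturating settings. She should also inspect the cytosol with and without interferon, since unequal visibility would distort her comparison.

**What if the positive control shows no clear rims?**

Strong secondary-only fluorescence sends her back to blocking or imaging. Faint cytosol sends her to the antibody, permeabilization and infection. If the ubiquitin antibody produces obscuring background, she could attempt vacuole isolation, though these vacuoles may not survive it. She should measure the interferon effect once the controls separate, using intact monolayers if they pass.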